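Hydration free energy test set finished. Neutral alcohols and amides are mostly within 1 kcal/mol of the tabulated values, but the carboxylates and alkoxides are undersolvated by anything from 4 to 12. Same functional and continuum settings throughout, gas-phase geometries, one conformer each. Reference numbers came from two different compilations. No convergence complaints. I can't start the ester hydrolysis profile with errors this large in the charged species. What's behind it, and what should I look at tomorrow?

The likeliest cause is that the continuum misses the strong hydrogen bonds to localized oxygen anions, so it can do well on neutrals and still undersolvate these badly. Mixed reference conventions may be adding to the spread. I'd do the cheap checks first tomorrow.

1. Sort the signed errors by compilation and by ion class. A step between compilations points to the references, while larger errors for small alkoxides than for carboxylates point to missing hydrogen bonds.

2. Put the references on one scale. Single-ion values depend on the assumed proton hydration free energy, which varies between sources by several kcal/mol. Use -265.9 kcal/mol with 1 M in both phases, as in the Minnesota Solvation Database. Making the proton value more negative makes the anion values less negative by the same amount. Check the 1.89 kcal/mol conversion from 1 atm too.

3. Check the cavity and basis on acetate and methoxide. If you used default PCM radii, try SMD with M06-2X/6-31+G(d,p). Keep diffuse functions for the reaction energetics, even if they make hydration look slightly worse. Reoptimize in solvent, although geometry and conformers are unlikely to explain 12 kcal/mol in small ions.

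4. Add one, then three, explicit waters to those two anions inside the continuum. Use a cluster-continuum cycle that includes the 55.5 M water correction, 2.38 kcal/mol per water. A marked improvement, especially for methoxide, supports the diagnosis and gives you the fix. Errors of 2 to 3 kcal/mol are about as good as the reference data.

You don't need perfect absolute hydration energies to start the hydrolysis. For the alkaline reaction, errors partly cancel along the profile, but undersolvated hydroxide makes the attack barrier too low. Carry the same four to six waters throughout and test against the measured barrier for methyl or ethyl acetate, roughly 18 to 19 kcal/mol. If the result keeps changing with water count or placement, fall back on QM/MM free energy sampling in explicit water.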